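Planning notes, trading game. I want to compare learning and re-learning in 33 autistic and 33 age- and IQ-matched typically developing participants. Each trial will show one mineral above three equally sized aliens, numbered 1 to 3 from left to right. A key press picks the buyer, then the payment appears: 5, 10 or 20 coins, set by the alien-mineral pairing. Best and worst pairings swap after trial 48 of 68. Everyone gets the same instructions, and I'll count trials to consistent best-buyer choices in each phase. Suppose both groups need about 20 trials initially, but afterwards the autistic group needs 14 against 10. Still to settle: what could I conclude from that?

Let's walk through what else each part of a trial could do. The aliens are equally sized, but their looks, numbers and fixed positions could attract choices, and one key may be easier to press. Could a favourite alien produce our four-trial gap? It would have to differ systematically between groups, survive 48 trials of payment feedback and hinder mainly the reversed pairings. A preference that strong should also affect initial learning, where both groups take about 20 trials. If different minerals have different best buyers, it also helps on some trials and hurts on others. We can check early choices, but this is an unlikely explanation.

The coins also signal the swap, and everyone sees the same drop from 20 to 5. Could one group simply have practised the old rule longer? With similar learning times, both get roughly 28 further trials, so that has little room to matter.

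Provided the gap exceeds its uncertainty, we can conclude that the autistic group re-learns more slowly despite similar initial learning, consistent with reduced flexibility on this task. To see why, we can separate returns to the old best buyer from exploration of other buyers, keeping anyone who misses the criterion by trial 68 as censored.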